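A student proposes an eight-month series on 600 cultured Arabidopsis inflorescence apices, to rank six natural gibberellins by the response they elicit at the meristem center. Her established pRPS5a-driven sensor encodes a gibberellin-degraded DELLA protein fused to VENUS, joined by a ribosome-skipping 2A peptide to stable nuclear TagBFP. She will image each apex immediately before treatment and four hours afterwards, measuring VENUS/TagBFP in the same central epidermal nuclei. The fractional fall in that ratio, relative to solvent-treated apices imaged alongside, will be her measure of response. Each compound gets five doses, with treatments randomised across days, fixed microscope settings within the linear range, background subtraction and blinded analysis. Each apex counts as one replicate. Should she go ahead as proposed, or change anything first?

What she will record is a fall in yellow relative to blue, so let's trace what produces it. The compound has to reach the central nuclei, survive or be converted to an active form, bind its receptor and trigger destruction of the DELLA fusion, while TagBFP stays put.

The compounds could differ in uptake or metabolism, and a precursor might score well only because the tissue activates it. That would spoil a ranking of receptor affinities. But she wants the response elicited at the meristem center, and delivery and conversion are legitimate parts of that response.

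Could the ratio move without any change in degradation? Both proteins come from one transcript, which cancels differences in expression between cells. A sudden change in synthesis would not cancel perfectly, because the short-lived fusion would follow it faster than the stable TagBFP. However, I know RPS5a as a housekeeping promoter in dividing tissue, and I see no reason for these compounds to shift it enough in four hours to rival direct DELLA destruction. Any uncleaved 2A product would be degraded whole, compressing the response somewhat, but it would do so for all six compounds alike.

VENUS can also dim through bleaching or acidification. The solvent apices receive the same imaging and culture stress, and although gibberellins are weak acids, ordinary hormone doses should hardly move nuclear pH. Following the same nuclei in the epidermis also leaves little room for changes in depth or cell identity to distort the ratio.

The remaining question is whether strong compounds would all empty the sensor and tie. At one high dose they might, but five doses should separate them lower on the curve. Thirty conditions leave somewhat under twenty apices each after controls, with the apex correctly treated as the replicate and day effects randomised. Close neighbours may remain indistinguishable, which would itself be a fair result.

I am fairly confident that this measures the four-hour response she wants to rank. She should go ahead as proposed.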